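A transposon partly disables the regulator Hap1 in standard laboratory yeast, raising its free heme. The customary baseline for a fluorescent heme sensor comes from that strain, so healthy yeast with working Hap1 look starved of heme. Any familiar stock can bring an overlooked mutation into the numbers we expect.

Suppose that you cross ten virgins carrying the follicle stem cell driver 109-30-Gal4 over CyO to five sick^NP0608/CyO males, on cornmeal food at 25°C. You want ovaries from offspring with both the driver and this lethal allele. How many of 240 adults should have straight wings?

Predicting 80 assumes that a standard tool is otherwise normal, and such predictions fail when its own defect touches the thing measured. Here the driver corresponds to the yeast strain, and its insertion to the transposon. Mapping places 109-30-Gal4 in *sickie* (*sick*), and it fails to complement sick^NP0608. Expect about zero straight-winged adults, although rare survivors are possible. Extra vials will not supply your dissections.

1. Enter the driver in crossing schemes as a *sick* mutant chromosome.
2. Replace this cross with driver-controlled *sick* RNAi, restricted by temperature-sensitive Gal80 or marked clones.
3. Give the controls the same driver.
4. Pilot any other *sick* allele against the driver, and scale up only if straight-winged adults appear.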